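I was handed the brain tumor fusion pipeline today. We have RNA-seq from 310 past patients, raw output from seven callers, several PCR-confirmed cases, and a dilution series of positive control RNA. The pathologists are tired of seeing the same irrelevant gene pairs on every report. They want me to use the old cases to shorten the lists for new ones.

My first thought is to count every report of each pair. But that would mostly measure the most prolific caller, whose mistakes could push a real driver over the cutoff. I need agreement first and frequency second, with caller identities preserved throughout.

I'll standardize gene names and match pairs regardless of order, keeping each caller's orientation, breakpoints and read counts. With seven callers, I'll start at three votes and tune against our positives. Demanding all seven would lose real fusions, since any caller can miss some.

For each pair, I'll divide the number of past patients with at least three votes in one sample by 310. I'll remove pairs above 10%, provided our commonest driver sits comfortably below that. I need to check our case mix before settling on that figure.

I also want each caller's own frequency. If just one sees a pair constantly, I'll discount its vote and review the others' evidence. Noisy callers can share mistakes, so I'll look at who is behind every high frequency.

Next I'll drop likely read-throughs, meaning same-strand genes under 200 kb apart, and require four supporting reads from at least one caller. Those filters can cost real fusions, so known pathogenic pairs with two votes will bypass them and the frequency cutoff. Known pairs with one vote will go on a review list, even with a single read.

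The evidence for these thresholds is narrow, and the frequency scheme is largely reasoned out. I'll run the dilutions and confirmed cases, leaving each patient out of the table. Then I'll repeat without the exemption and note which step loses each true fusion, because an unlisted driver would meet the same fate.

Intergenic breaks and internal tandem duplications need their own review, as too few of our callers detect them for voting to work.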